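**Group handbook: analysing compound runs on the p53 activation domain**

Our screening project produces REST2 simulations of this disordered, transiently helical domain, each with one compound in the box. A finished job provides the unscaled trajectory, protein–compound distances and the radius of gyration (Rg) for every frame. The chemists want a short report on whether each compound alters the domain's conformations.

1. **Simulate the domain alone (apo), matching force field, box, ladder and length.** Unbound frames from compound runs can be about 1 Å too expanded while looking converged, which mimics compaction. Without apo, record the effect as undetermined.

2. **Mark unscaled frames as bound at heavy-atom distances within about 6 Å.** This keeps reports comparable.

3. **Report Rg(bound) − Rg(apo), adding blocking errors in quadrature.** Both means are uncertain. Use all frames against apo for the net effect.

4. **Record Rg(unbound) − Rg(apo).** This offset is poorly characterised across systems. If it rivals the bound–unbound gap, that gap cannot support compaction. Check with repeats.

5. **Plot −RT ln P(Rg, Sα) for apo and bound.** Mean size can hide increased compact helix. Here Sα = Σ(1 − x⁸)/(1 − x¹²), and x is each six-residue window's RMSD from ideal helix divided by 0.8 Å.

6. **Compare compact helical populations.** Cut just above the main apo Sα minimum and around the compact Rg basin, then vary both cuts, since robust shifts should survive. Label them predictions.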